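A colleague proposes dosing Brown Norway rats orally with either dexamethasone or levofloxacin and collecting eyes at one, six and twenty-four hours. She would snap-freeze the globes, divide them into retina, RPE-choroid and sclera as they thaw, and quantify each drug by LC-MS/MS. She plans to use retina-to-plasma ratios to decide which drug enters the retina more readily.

The dissection could decide this ranking. Levofloxacin binds melanin strongly, so any RPE-choroid left on the retina will exaggerate its apparent penetration. Frozen dissection seems to leave more pigment than fixed dissection, though that judgment comes from bench experience.

She should replace freezing with a 90-minute, room-temperature soak in 2 mL of 10% neutral buffered formalin. Once the anterior tissues and vitreous are out, the retina lifts away with very little pigment. She should tease off what remains and drop any badly contaminated pieces.

The soak affects her drugs unequally. In pigmented rats she should expect posterior dexamethasone to read roughly 30% low and levofloxacin to hardly move. In albino rats both would fall by half. For each drug, she should add about three dosed Brown Norway rats, with one eye fixed and the other dissected fresh, to compare weight and drug content in the combined posterior layers and measure drug in the used formalin.

That comparison cannot establish recovery from retina itself. I recommend proceeding with fixed eyes and presenting the ratios as approximate, each with its drug's measured bias.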